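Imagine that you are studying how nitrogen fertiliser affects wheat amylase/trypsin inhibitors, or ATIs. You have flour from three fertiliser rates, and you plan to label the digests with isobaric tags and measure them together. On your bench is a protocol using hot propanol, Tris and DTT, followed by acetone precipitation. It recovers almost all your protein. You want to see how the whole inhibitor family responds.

Most of you would bet on that protocol over a mild salt solution. For total ATI, I would bet the other way. These proteins dissolve in salt solutions, and they are only a few percent of flour protein. You could lose half of them and hardly move your protein assay.

Which ones suffer? Chiefly the dimers, 0.19 and 0.53, and the amylase/subtilisin inhibitor WASI fall short. You might hope that extra CM-type inhibitors would make up the difference, but expect roughly equal amounts of those. Your tags cannot help, because they label only what reaches the digest.

So weigh out 50 mg and extract it twice, for half an hour each at room temperature, in 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8. Pool, vacuum-dry, redissolve, reduce, alkylate and digest. Desalt before tagging, since leftover ammonium or Tris consumes the reagent. Your measurements are relative, so 0.19 and 0.53 each need their own specific peptides.

Laboratories do not all agree on this ranking. Test my bet by preparing replicate flours both ways and comparing each inhibitor, then use one extraction throughout.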